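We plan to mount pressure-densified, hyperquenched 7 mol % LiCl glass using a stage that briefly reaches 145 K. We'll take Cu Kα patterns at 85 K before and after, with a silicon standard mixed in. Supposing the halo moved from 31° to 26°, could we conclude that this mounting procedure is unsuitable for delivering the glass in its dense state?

A displaced sample can shift a pattern, but your silicon lines would expose that. You are also relying on just a starting and a finishing pattern, and different processes can connect the same pair. That misleads when the pair is used to name the process. Salty glass like yours can mimic water's polyamorphic shift by merely relaxing, probably because it gains mobility at nearly the same temperature. Reports are mixed between laboratories, so if you ever claim polyamorphism, check for a separate, lower glass transition in the dense state and follow the change by diffraction.

Your question, however, is only whether the dense state survives, and it is lost by either route. So yes, the two patterns would suffice. Report that the glass loses its densification during mounting, and move to a procedure that keeps it near liquid-nitrogen temperature.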